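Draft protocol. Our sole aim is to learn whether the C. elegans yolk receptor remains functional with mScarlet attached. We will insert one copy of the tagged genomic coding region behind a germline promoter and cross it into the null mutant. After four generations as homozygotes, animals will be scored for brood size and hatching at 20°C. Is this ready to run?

Comments. Leftover maternal receptor is the obvious worry, but four homozygous generations dispose of it.

A "specific" promoter is being placed in new company, where it may not confine expression, and other cells' effects could be credited to the target. In flies, a sleep change attributed to a brain driver probably comes from nerve cord cells that it also labels.

This construct may well be expressed in the intestine, possibly through GATA-factor sites in its introns, so gut signal needn't be autofluorescence. But that misleads only when a conclusion depends on location. Yours doesn't: wherever it is made, the tagged receptor is the only one available to rescue the null. Go ahead.

1. Confirm the genotypes.
2. Score rescued, null and wild-type animals together.
3. If fertility is restored, report that the tagged protein is functional.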